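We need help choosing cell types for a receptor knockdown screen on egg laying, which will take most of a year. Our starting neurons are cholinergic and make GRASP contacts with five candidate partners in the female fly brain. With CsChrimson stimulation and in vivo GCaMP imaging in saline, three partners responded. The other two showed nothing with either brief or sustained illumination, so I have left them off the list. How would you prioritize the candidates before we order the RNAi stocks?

Put the two silent partners back on the list and reimage them with inhibition blocked before ranking anything. The intact brain can inhibit a real pathway so thoroughly that neither brief nor sustained stimulation reveals it, even when neighboring targets respond. Your present shortlist could exclude a relevant cell type for the whole year.

Use females of a single mating state, with one responsive partner as a check on stimulation. Record from dendrites at the contacts. Score axons separately, as they may give no clear answer even when dendrites do. Begin in carbogenated saline with four red light trains spaced by 20 s, each lasting 5 s and made of 10 ms pulses at 40 Hz.

Now do the part that could change your list. Switch to saline containing 150 µM picrotoxin and 50 µM CGP54626, wait 15 minutes, and repeat the trains in that solution. Together the drugs block GABA-A receptors, glutamate-gated chloride channels and GABA-B receptors. Run 300 µM picrotoxin with 50 µM CGP54626 as well, because responses may grow and the recipe comes from just one connection. Leave out tetrodotoxin and cholinergic antagonists for now.

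Expect spontaneous transients regardless of connectivity. Expose no-retinal or no-driver females to the same drugs, adding animals without the contact if you have them, and count only activity tied to the stimulus.

Define F0 as mean fluorescence from 10 s to 0.2 s before onset and calculate (F − F0)/F0. Integrate from onset to 1 s beyond offset, referenced to the last second before stimulation. Use one trial average per fly, about 10-20 flies per group, and Mann-Whitney comparisons with Holm adjustment.

Give priority to your three responders and any partner that now exceeds its controls, recording both its saline and drug results. Unmasking supports a pathway but does not show directness or control by mating state. Keep any partner that stays silent as an unresolved reserve candidate.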